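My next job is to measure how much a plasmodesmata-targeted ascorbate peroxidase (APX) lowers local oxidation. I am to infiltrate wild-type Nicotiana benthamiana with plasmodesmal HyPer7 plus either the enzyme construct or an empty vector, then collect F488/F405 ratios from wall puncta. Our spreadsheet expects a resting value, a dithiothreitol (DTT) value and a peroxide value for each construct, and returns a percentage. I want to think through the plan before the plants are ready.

The spreadsheet will mislead me in the enzyme group. At plasmodesmata carrying targeted APX, 10 mM DTT raises the HyPer7 ratio, although it lowers it in ordinary wild-type tissue. Perhaps DTT reacts with the enzyme's haem, but I do not need the cause to see the consequence. The APX leaves would get an inflated zero, their resting values would come out below it, and I would credit the enzyme with a difference partly made by the calibration.

The upper end is no good in those leaves either, because APX suppresses the plasmodesmal response to peroxide.

What I really need is a comparison with no DTT value in it. For each construct, I will take matched leaves on several plants, infiltrate water or 10 mM DTT, and read R = F488/F405 at three minutes. The DTT and mock values go side by side as raw ratios, so anyone can see which way each group moves. Then I will divide the water-treated ratios by the mean for water-treated, empty-vector leaves. A value below one in the APX group means the enzyme has lowered the ratio.

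Could I still give a percentage for the empty-vector leaves? Yes, since DTT is a usable operational minimum in unstressed wild type without added APX. I would use 100 × (R − Rmin)/(Rmax − Rmin), taking Rmax three minutes after 10 mM peroxide in enzyme-free leaves, and label it an index. It would not be something to set against a DTT-calibrated APX value.

Where DTT fails, targeted APX without DTT is the first substitute minimum to try, though it is unproven as a standard and has to lower the ratio against an enzyme-free control. Here it would be circular, because the enzyme's effect is what I am measuring.

I will bypass the percentage column and report both constructs relative to the empty-vector mock.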